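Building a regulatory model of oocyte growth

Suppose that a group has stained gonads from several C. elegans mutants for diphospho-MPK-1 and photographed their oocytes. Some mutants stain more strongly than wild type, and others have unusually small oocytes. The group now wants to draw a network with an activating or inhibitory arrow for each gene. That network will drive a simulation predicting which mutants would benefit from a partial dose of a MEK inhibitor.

Set the sign of each arrow by crossing the mutation into two sensitized backgrounds. Weak mpk-1 mutants make large oocytes, whereas activated let-60 mutants make small ones. If losing a gene worsens the first defect and relieves the second, the gene promotes this output. If it relieves the first and worsens the second, the gene is inhibitory. Compare wild type, singles and doubles at both 20 and 25 °C, since even a null phenotype can vary with temperature.

Arrows drawn from brightness can point the wrong way. Loss of rskn-1 produces extra diphospho-MPK-1 in the loop, yet its interactions indicate reduced signaling. A model that called it hyperactive would recommend inhibiting an already weakened output. RSKN-1 may both transmit the signal and supply negative feedback, but this is unproven. Morphology alone is also unsafe, as ooc-5 mutants have small oocytes with normal staining.

Next, establish where the signal changes. Prelabel each genotype with its own marker antibody, combine the gonads for diphospho-MPK-1 staining, and photograph them on one slide at an exposure chosen for wild type. Give early pachytene, midpachytene, the loop and proximal oocytes separate scores.

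Then compare those scores with each single mutant's oocytes. Early pachytene activation with small oocytes fits excess Ras signaling, which hastens meiotic progression. Extra loop signal with normal oocytes does not, and if the gene encodes an ERK substrate, suppression of Ras is a serious possibility.

Verify each assignment against phosphorylation of a substrate such as HTP-1. Pachytene nuclei lingering past the loop offer further support for reduced signaling. Give lip-1 no default sign, because laboratories disagree about its germline effect. Test the strain in hand for the region and output being modeled.

Finally, enter these findings as directions only. The rskn-1 evidence comes from one deletion and mostly qualitative imaging, so it supplies neither a numerical weight nor a rule for all feedback regulators.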